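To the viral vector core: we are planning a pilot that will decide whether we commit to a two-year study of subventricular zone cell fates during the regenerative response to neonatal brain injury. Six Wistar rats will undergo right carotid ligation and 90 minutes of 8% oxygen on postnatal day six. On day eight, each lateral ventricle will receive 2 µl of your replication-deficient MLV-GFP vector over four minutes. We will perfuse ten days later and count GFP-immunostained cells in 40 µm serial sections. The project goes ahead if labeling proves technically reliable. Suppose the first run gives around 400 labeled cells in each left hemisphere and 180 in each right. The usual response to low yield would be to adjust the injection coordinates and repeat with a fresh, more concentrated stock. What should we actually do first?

A weak stock would lower both counts, yet the same vector gave 400 cells on the left, so titer does not explain the gap. Faulty coordinates should also affect both sides, unless swelling has displaced the right ventricle. That is possible, as is reflux from whichever injection comes second, but neither is established by these counts, and the needle tracks in your existing sections can help expose a miss.

The right side, however, is also the ligated side. Both hemispheres were hypoxic, but only the right was made ischemic, and MLV integrates only in cells that pass through mitosis. The vector stays infectious for hours, so you are sampling cells dividing about two days after injury. Progenitors could be depleted or arrested then, even if they expand later. Labeled cells must also survive ten days in damaged tissue. A right count at 45% of the left could therefore be part of the biology you want to study, or a sign that day eight precedes the regenerative response. More virus might raise both counts while leaving that unresolved, and new coordinates might spoil a sound injection.

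The injured side thus cannot tell you whether labeling is reliable, and the left is not an uninjured reference. Sham animals would separate the explanations. Consistent, symmetric counts in shams would support the technique and point to an effect of injury, whereas the same right deficit would point to delivery.

I am confident that these counts alone do not show technical failure, though reduced division or survival remains an inference. First run a small group of sham-operated, normoxic pups with the same stock, coordinates, injection order and timing, and hold the project decision until they are counted. While they mature, check the existing sections to confirm that the right tracks reached the ventricle.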